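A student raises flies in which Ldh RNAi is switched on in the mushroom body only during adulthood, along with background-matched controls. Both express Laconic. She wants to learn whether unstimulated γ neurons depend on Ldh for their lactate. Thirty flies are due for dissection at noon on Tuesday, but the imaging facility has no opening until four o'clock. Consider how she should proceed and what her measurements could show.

**Must she reschedule to image living brains?**

No. Relative resting differences survive brief cold fixation. She should dissect promptly in PBS, fix all brains for 30 minutes in ice-cold 4% paraformaldehyde, rinse, and mount them alike.

**How can she verify this, given the sparse evidence?**

She should soak fresh brains in 40 mM lactate or PBS and process them identically. Lactate should reduce YFP/CFP.

**What would higher γ lobe YFP/CFP after knockdown mean?**

It would indicate less lactate, since binding reduces FRET, suggesting that these neurons use Ldh to sustain their resting supply.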